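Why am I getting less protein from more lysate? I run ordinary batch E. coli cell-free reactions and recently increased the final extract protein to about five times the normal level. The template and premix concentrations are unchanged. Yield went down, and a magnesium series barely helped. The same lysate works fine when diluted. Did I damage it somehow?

**Best answer:** Double or triple your nucleoside triphosphates (NTPs). Their optimum climbs with extract concentration, so a standard premix can leave healthy, concentrated lysate performing badly, and magnesium will not make up the difference.

Taking 1× as 1 mM each ATP and GTP and 0.67 mM each CTP and UTP, compare 1×, 2× and 3× at both lysate levels. Retune magnesium around the winner. High NTPs inhibit ordinary reactions, so an optimum found in diluted lysate will mislead you. Expect to regain much of the lost yield, with little beyond your original level.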